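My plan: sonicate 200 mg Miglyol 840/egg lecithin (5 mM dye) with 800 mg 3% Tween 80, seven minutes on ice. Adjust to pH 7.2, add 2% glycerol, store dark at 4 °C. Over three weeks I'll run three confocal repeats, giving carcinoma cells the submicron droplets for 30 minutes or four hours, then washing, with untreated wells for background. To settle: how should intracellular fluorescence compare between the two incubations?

One batch has to serve for three weeks, so droplet growth in storage is worth considering, since a much coarser emulsion would be taken up differently. That would require either coalescence or Ostwald ripening, in which oil diffuses from small droplets to large ones.

Neither should be significant here. There is 24 mg of Tween 80 for 200 mg of oil phase, plus lecithin, which is enough to coat submicron droplets and keep them apart. Miglyol 840 is very poorly soluble in water, so ripening will be slow, and cold, dark storage near neutral pH protects the lecithin and dye. Each repeat also compares both incubations using emulsion of the same age, so a small drift in size would affect them together. The single batch is fine.

The comparison therefore comes down to contact time. Droplet endocytosis and any transfer of dye into cell membranes both build up over minutes to hours. At 30 minutes, expect a weak signal above the untreated background, with some near the cell periphery. By four hours, expect more cytoplasmic signal, probably including bright spots around the nucleus, depending on the dye. The increase need not be eightfold, because uptake tends to slow and some material is recycled out.

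With identical confocal settings and background subtracted, intracellular fluorescence should be clearly higher after four hours than after 30 minutes in all three repeats.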